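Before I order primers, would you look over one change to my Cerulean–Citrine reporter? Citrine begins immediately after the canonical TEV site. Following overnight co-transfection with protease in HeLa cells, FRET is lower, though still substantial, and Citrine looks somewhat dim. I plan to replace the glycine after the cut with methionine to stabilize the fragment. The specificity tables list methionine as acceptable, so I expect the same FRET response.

Keep the glycine, and insert a charged spacer of about ten residues before Citrine. Your remaining FRET probably represents uncut reporter, because a neighboring folded domain can leave most sites intact overnight. Methionine could then nearly abolish cleavage, whatever its tolerance in vitro. The spacer can give almost complete cutting and preserve Citrine too.

Evidence is limited, so compare the original and spacer constructs at the same subsaturating protease dose. Look for corrected FRET efficiency near zero relative to protease-free controls, consistently across cells, with a calibrated donor-to-acceptor ratio near one.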